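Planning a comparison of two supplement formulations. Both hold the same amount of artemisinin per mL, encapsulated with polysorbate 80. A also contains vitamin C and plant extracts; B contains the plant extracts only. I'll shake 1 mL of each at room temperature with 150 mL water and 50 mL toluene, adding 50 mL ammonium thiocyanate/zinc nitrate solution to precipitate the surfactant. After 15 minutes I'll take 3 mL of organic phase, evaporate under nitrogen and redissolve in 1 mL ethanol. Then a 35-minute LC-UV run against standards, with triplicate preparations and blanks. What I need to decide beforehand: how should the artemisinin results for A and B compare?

Both formulations bring the same amount of artemisinin and the same type of surfactant into the extraction. Once the polysorbate is precipitated, artemisinin, which is neutral and poorly soluble in water, should move mostly into the toluene. Any losses to the precipitate or during evaporation should be similar for both.

The difference to consider is vitamin C. Artemisinin contains a peroxide bridge, so could a reducing agent destroy some of it during preparation? Ascorbate alone reacts poorly with that bridge, and rapid cleavage generally needs a redox-active metal such as iron. The added zinc cannot play that role. The sample is also diluted about 200-fold in the aqueous phase and handled for only about 15 minutes at room temperature, while the artemisinin moves into a separate layer. Appreciable loss is therefore unlikely. Ascorbate itself stays in the water, so it should not interfere with the UV peak either.

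Extracting 1 mL into 50 mL of toluene and then concentrating threefold gives a final solution at 0.06 times the original concentration, assuming complete recovery. The measured concentration should therefore be multiplied by about 16.7 for both products.

A and B should give the same artemisinin result within the scatter of the triplicate preparations. Both may fall somewhat below the nominal content because of extraction losses, but the A/B ratio should be close to 1.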